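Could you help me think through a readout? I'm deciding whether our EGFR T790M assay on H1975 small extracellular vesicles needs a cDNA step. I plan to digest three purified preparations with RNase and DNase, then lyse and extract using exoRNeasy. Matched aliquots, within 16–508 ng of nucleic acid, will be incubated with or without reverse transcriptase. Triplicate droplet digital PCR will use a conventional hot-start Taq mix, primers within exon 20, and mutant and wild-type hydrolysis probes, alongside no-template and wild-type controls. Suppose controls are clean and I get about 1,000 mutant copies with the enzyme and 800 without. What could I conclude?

Conventional Taq copies RNA very poorly, and primers within one exon amplify genomic DNA and cDNA alike. With clean controls, the 800 copies without reverse transcriptase are therefore mutant DNA. That is reasonable despite the DNase, because digestion before lysis spares protected DNA, and RNA extractions can carry DNA through.

The extra 200 copies would be the contribution from RNA, provided the increase holds across all three preparations. Counting error on that many copies is only a few percent, but pipetting adds to it. Could the extraction have skewed the comparison? ExoRNeasy favours RNA and loses DNA at the phase separation, so the ratio doesn't describe the vesicles' original contents. However, that bias favours the cDNA step, and you still get most of the signal without it.

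For these preparations, you don't need cDNA synthesis to detect T790M. About 80% of the measured signal comes from DNA, and reverse transcription adds roughly 25%, a gain that would matter mainly near the detection limit.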